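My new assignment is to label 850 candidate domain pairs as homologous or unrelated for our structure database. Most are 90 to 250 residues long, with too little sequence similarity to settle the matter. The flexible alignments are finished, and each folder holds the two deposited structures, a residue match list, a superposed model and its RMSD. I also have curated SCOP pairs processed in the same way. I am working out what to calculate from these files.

What does that RMSD actually measure? The superposed model has had its fragments moved separately. That forgives drift between relatives, but it also forgives unrelated domains for arranging similar helices differently. Charging for bends doesn't cure this. I therefore want only the match list and the deposited coordinates.

For N matches, I'll center the two Cα sets as column vectors aᵢ and bᵢ. An SVD of Σbᵢaᵢᵀ gives USVᵀ, and my single rotation is R = V diag(1, 1, det(VUᵀ)) Uᵀ. The number to record is √(Σ‖aᵢ − Rbᵢ‖²/N), with even the worst matches included. If it always equals the old value, I have probably loaded the bent models.

Length matters too, so I'll classify on RMSD − mN. The SCOP pairs will supply the slope and upper cutoff that reject the most negatives while keeping 90% of homologs. I'll hold back whole superfamilies to see how much rescoring helps here.

Pairs with big hinge motions, and those that may share only a fold, will go to manual curation.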